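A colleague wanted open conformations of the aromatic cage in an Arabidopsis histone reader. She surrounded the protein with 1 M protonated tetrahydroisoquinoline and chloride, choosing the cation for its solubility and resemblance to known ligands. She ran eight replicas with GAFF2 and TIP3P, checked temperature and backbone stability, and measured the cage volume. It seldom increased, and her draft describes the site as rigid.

The claim of rigidity is premature, because none of her checks shows that the probe mixed. Aromatic cations can π-stack despite their charge, probably helped by counterion screening. If much of her probe sat in clumps, the cage experienced far less than 1 M, and extra replicas would share that defect.

She should return to the trajectories and plot the ring-centre radial distribution alongside cluster sizes. Long-lived piles and a pronounced maximum between 3.5 and 6 Å would justify rerunning with a chargeless dummy site centred in each aromatic ring. These sites should interact only with each other, through a Lennard-Jones term with Rmin = 12 Å and ε = 0.0001 kcal/mol. That imposes roughly 50 kcal/mol at 4 Å but under 0.5 at 6 Å.

Support for these settings is limited to a related probe, isoindoline, so she needs to see the maximum disappear and the distribution flatten near one. Cage volumes collected after mixing would then give a fairer test of flexibility.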